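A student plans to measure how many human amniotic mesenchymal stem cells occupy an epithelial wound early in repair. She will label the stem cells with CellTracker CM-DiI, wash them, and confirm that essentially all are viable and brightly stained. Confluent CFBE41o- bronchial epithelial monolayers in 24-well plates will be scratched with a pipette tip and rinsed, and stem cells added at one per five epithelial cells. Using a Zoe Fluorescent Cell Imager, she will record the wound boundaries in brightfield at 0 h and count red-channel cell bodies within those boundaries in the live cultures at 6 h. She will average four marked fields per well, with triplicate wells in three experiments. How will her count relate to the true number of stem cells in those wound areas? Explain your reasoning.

Her count should closely match the true number of stem cells in those wound areas, apart from ordinary counting error.

Essentially every added cell starts out viable and brightly labelled. CM-DiI is retained in cell membranes for days, and six hours allows little division to dilute it, so the stem cells will remain easy to see. Washing removes free dye, and counting cell bodies excludes small fluorescent debris.

Could epithelial cells entering the wound be counted because of their own fluorescence? They would have to approach the brightness of a labelled cell. Cellular autofluorescence comes mainly from NAD(P)H and flavins, which emit mostly in the blue and green, and live cultures have no fixative-induced background. At an exposure suited to bright CM-DiI, unlabelled epithelial cells will appear nearly dark and will not inflate the count.

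The marked fields and 0 h boundaries keep the counting region fixed as the wound edges advance. Her average is therefore a sound measure of stem cells per wound field at 6 h.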